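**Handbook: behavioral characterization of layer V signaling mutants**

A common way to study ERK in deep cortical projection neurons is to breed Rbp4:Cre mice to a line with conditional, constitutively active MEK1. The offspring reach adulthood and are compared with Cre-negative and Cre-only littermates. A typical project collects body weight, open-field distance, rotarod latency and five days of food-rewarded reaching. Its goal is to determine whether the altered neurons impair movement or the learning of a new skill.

Two rules matter most: never keep these mutants on chronic food restriction, and never take low activity alone as proof of a cortical defect. Both follow from Rbp4:Cre recombining in the liver, where ERK governs hepatocyte growth and survival. Neither littermate control shares the resulting liver enlargement.

1. **Start with the liver.** In several mutants and littermates of the planned age, measure its share of body mass and test for recombination. Outward appearance may reveal little.
2. **Prepare for at least eleven days.** Allow seven or more for sucrose pellets at home, two for exploring the chamber and two for shaping. Familiarity reduces the hunger needed.
3. **Fast for 2-4 hours, then test for 5 minutes.** Do this once a day, identically in all genotypes, with unlimited chow at other times. Conventional dieting can be fatal even when 90% of initial weight is maintained, while a brief session keeps lightly fasted mice working.
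4. **Try the two-hour fast first.** Move toward four only when healthy animals reach too rarely. Support for this schedule is limited to males over five days, so pilot any other use.
5. **Judge body condition daily.** Extra liver mass could hide tissue loss on the scale. If a mouse looks unwell, restore food and seek veterinary advice. Send any that die for necropsy, as the deaths are still unexplained.
6. **Separate skill from effort.** Require 20 or more reaches during shaping and express performance as successes over attempts. Check for genotype differences in attempts and exclusions, and make sure that controls get better.
7. **Describe shorter travel as lower spontaneous activity.** State that liver pathology might contribute, although this has not been tested. Liver disease can depress locomotion while largely sparing motor learning.
8. **Seek independent evidence before naming layer V.** Normal rotarod performance and unchanged distance with Nex:Cre weaken a cortical account without eliminating it. Attribution requires brain-restricted activation, such as a locally injected Cre-dependent virus.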